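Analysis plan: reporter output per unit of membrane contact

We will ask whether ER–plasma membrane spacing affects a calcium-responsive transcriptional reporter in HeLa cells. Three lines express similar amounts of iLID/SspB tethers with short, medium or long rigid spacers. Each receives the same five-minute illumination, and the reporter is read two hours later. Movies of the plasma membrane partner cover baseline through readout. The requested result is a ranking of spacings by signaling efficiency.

Equal illumination does not give equal contact exposure. As rigid spacers lengthen, contacts develop faster, cover more area, decay more slowly and plateau higher, although effective concentration would suggest earlier release. Dividing output by illumination time would therefore flatter the longest tether.

For each cell, we will measure contact area fraction A(t), subtract its prestimulus baseline and integrate through readout, including the residual plateau and without peak normalization. We will compare reporter output at overlapping integrated exposures. If exposures do not overlap, we will report that spacing and persistence cannot be separated.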